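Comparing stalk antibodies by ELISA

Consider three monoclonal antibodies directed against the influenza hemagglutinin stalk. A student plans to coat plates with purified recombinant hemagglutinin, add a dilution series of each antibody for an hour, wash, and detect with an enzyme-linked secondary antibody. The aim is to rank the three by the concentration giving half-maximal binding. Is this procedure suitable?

An EC50 reflects only the events an antibody has the opportunity to affect before the signal is read. In influenza assays that count multicellular foci, those events continue long after virus adsorption. At least one stalk antibody appears about 3- to 17-fold weaker against some viruses on MDCK-SIAT1 cells if it is washed off at that point. Such assays should therefore include antibody in the overlay.

The student's plate holds purified protein. There is no infection to spread, and the signal comes from antibody that remains attached. Washing is necessary here because free primary antibody would compete for the detection reagent and distort the signal.

The standard procedure applies. Block the coated wells, incubate duplicate dilutions, and wash all wells identically. Add the secondary antibody, wash again, and develop for a fixed time. Subtract the blank and fit a four-parameter logistic curve to absorbance against log concentration, checking that both plateaus are covered.

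The student should keep the washes as planned and rank the antibodies by their binding EC50s.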